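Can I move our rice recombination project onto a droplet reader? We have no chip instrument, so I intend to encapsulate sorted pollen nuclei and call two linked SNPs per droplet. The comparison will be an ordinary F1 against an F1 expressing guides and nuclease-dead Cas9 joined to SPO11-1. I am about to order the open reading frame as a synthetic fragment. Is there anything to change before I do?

The standard plan of ordering a reading frame and comparing two hybrids leaves both the protein and the assay unverified.

Change the order to genomic SPO11-1, introns included. In rice, an intronless fusion can fail to complement even with a promoter that works for the genomic version. The reason is unsettled. Confirm that your fusion remains full length in anthers and makes a spo11-1 null fertile, with dCas9 alone as the negative control.

Then add a third sample to every run by mixing pollen from the two inbred parents. Droplets can also hold stray DNA or be miscalled, and over a short interval the resulting false recombinants may equal the real ones. Divide recombinant calls by genotyped nuclei to get T for the transgenic, C for the ordinary F1 and B for the mixture. Report T/C and (T − B)/(C − B), with errors reflecting all three counts.

Reports of stimulation are inconsistent, so check any gain in the next generation against guide-free siblings that carry the fusion.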